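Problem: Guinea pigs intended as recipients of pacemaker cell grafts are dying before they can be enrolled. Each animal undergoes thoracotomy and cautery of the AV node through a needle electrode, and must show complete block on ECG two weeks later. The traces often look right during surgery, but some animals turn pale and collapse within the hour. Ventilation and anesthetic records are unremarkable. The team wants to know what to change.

Likely cause: Look for blood in the chest and a torn entry site at necropsy. Tissue bonds to a needle during cautery, so pulling it out can open the heart wall.

Remedy: Try ablating from the surface, which gives durable block in rats. Round and polish a wire about 0.8 mm in diameter. Hold back the right auricle with a swab, locate the fat pad by the aortic root, and touch the myocardium between them without piercing it. Keep a visible gap from the aorta. In rats, a 2 mm tip usually closes that gap and causes a fatal bleed. The rat setting is 20 W of coagulation for 5 seconds, with one repeat if there is no block after a minute.

Verification: Findings vary among laboratories even in rats, and these values come from 200 g males. Confirm guinea pig landmarks and clearance in cadavers, then pilot the tip size and power under veterinary oversight. Record five-minute ECGs through four weeks, and count every death as a failure.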